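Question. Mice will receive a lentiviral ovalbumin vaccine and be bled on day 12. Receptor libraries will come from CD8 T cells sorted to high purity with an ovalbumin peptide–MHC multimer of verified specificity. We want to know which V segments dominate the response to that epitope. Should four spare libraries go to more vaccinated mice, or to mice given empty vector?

Model answer. The antigen arrives in a carrier, and a carrier's effects can be mistaken for those of its contents. Fruit flies visit even plain agar droplets, so visits to a bait need not reflect its ingredients.

For that error to arise, the measurement must admit both kinds of effect. Bulk blood sequencing does: empty vector can lower diversity roughly tenfold, like vaccine, even when ELISPOT favours the antigen. Bulk claims therefore require sequenced empty-vector controls.

These libraries, however, contain cells already shown to recognise the epitope. Clones expanded against other ingredients are removed before sequencing, so they cannot supply the dominant V segments.

Use the spare libraries for more vaccinated mice, since even inbred animals expand largely individual repertoires. Calculate segment frequencies for each mouse, and report the preferences that recur.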